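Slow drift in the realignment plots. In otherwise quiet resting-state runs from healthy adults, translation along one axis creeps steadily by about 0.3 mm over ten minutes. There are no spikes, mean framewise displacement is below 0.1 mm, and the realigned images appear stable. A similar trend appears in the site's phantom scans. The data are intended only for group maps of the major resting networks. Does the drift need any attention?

No, this is ordinary scanner drift and you can carry on. As the gradients warm the hardware, the main field shifts slightly, which moves EPI images along the phase-encoding axis. Realignment reports that as translation. The matching trend in the phantom points to the scanner, and 0.3 mm is only about a tenth of a typical voxel.

Your usual preprocessing covers it:

1. Keep realignment as it is, since it has already corrected the displacement.
2. Remove slow intensity changes with a high-pass filter at about 0.01 Hz, or with linear and quadratic trend regressors.
3. If you regress out motion parameters, do so in the same model as the filtering, or filter them identically first, so that you don't reintroduce removed variance.

There is no reason to censor volumes or exclude anyone, and group ICA or seed maps should be unaffected. For your methods section, you could confirm that the drifting axis matches the phase-encoding direction in the scan metadata.

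It is only worth contacting the site physicist if the drift grows over the months, develops sudden steps or comes with new ghosting. It is often larger straight after diffusion imaging, so put the resting run first in future protocols if you can.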